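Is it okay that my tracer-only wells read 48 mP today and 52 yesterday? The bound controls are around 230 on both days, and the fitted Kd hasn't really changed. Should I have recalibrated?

Yes, that's fine, and you didn't need to recalibrate. A 4 mP difference between days is ordinary variation, and small temperature changes or reader noise can account for it. Your window is about 180 mP on both days and the Kd is stable, so the assay is behaving.

Keep the same reader settings and G factor, and normalize each plate to its own free and bound controls. Logging those values will make real drift easy to spot. I'd only investigate if the free tracer moved by more than about 10 mP or kept creeping in one direction, starting with fresh tracer and buffer.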